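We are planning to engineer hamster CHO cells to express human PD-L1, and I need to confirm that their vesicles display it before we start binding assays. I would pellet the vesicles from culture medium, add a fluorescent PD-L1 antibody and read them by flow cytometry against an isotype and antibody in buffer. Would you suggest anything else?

Add vesicles from unmodified CHO cells and at least one more line confirmed to lack human PD-L1, since one negative can miss false staining. Antigen-free microparticles can exceed both your controls, so anticipate that in CHO material and test for it. Antibody sticking to particles irrespective of target is the leading explanation, ahead of co-pelleted debris or antibody aggregates.

Isolate everything identically and stain equal amounts at the same antibody concentration. Start the binding assays if the engineered vesicles reliably outstain every negative. Failing that, report no specific staining detected.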